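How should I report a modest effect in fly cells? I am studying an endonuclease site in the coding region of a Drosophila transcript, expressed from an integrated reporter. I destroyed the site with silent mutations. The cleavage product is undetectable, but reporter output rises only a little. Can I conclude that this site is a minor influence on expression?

That conclusion could undersell the site. Silent changes can create a splice acceptor that pairs with an upstream donor and diverts RNA into decay, replacing the loss you removed. The evidence comes from one yeast gene, so test it in your cells. Inspect the edit for a new pyrimidine-adenine-guanine motif following a pyrimidine-rich stretch. Compare a small in-frame deletion that blocks cutting and preserves reporter function. Then disable the donor in both the original and recoded reporters. If only the recoded one gains much, reaching the deletion's level, suspect splicing. Estimate from an allele that RT-PCR shows has no new junctions.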